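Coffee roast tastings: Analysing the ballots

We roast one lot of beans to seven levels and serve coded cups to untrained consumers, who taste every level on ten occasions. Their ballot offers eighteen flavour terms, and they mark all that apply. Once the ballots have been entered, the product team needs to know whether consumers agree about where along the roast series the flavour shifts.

1. Keep a separate roast-by-term table of proportions for each taster, because a flavour one calls "smoky" another may call "burnt."
2. For every two roasts, square that taster's differences in proportions, sum over terms, and take the square root. The resulting 21 distances show where their descriptions shift.
3. Report the mean Pearson correlation between tasters' distance lists. Matching ballots term by term can hide shared shifts, even after subtracting each term's average, since subtraction never moves a change from "smoky" into "burnt."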